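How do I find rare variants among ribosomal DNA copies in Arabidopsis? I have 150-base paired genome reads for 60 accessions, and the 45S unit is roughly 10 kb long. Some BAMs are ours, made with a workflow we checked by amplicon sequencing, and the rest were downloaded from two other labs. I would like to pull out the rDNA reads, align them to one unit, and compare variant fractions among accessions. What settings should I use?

An rDNA read set arises when a genome aligner divides reads between the assembled repeat and similar sequences elsewhere, such as stray rDNA fragments. That division can change with software, settings, and reference. Aligning the selection to one unit neither restores omitted reads nor removes impostors, so your accession differences could really be laboratory differences.

Fix this before tuning the caller. Unless the headers show your exact workflow, download the raw reads, or name-group each complete BAM and export paired FASTQ. Map all of them to the whole genome using the aligner, version, options, and reference you validated. Even software advertised as equivalent needs this treatment, unless trial samples give matching calls both ways.

Then extract with tight repeat boundaries, keep multimappers, realign to one unit, and call. Align the reference copies with each other and flag differing positions as possible artifacts.

This advice rests on limited experience with human LPA, whose accuracy does not carry over to plants. Check some accessions from each lab against amplicons.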